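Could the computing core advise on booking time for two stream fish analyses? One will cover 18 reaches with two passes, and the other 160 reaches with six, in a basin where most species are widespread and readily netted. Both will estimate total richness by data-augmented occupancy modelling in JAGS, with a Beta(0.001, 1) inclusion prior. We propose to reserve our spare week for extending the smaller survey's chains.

Before booking, consider that your larger survey may leave nothing to discover. A chain can roam freely over a broad posterior and still struggle within a narrow one, if getting between neighbouring values means passing through a very rare state.

For an undetected fish to leave the modelled community, it must first be absent from every sampled reach at once. This probably explains why the inclusion indicators mix so slowly in near-complete surveys. With your model and prior, those are the ones that give richness an R-hat above 1.5, or even an infinite one. Your schedule puts the slack on the job less likely to stick.

Please book a short pilot of each first. Calculate the chance of missing a species, [1 − ψ(1 − (1 − p)^J)]^S, for S reaches and J passes, averaging over the fitted distributions of occupancy ψ and detection p.

If that is near zero for the large survey, don't simply transfer the week to longer runs, since sticking can outlast 200,000 iterations. Book parallel chains with different initial indicators, and allow an analyst time to check the hyperparameters separately and read each richness trace. If the small survey misses more than about 15–20%, expect a wide, often inflated estimate even after convergence. Keep your reporting date, and state any persistent sticking alongside the large survey's estimate.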